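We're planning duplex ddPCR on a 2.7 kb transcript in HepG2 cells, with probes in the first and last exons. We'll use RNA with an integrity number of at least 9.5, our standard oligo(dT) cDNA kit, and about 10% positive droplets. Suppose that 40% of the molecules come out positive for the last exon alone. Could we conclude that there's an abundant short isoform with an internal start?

Your evidence would be where a copy ends, and your claim would be about where its template ends. Those coincide only when the copier reliably finishes. Otherwise, you get a population of shortened products that all retain the starting point.

Oligo(dT) puts that starting point at the tail. Any enzyme that passes the last-exon target and quits before the first exon produces exactly your proposed isoform's signature, however good the RNA is. The 40% could be real, artificial or a mixture, so you couldn't yet claim a new start site.

RT-ddPCR can make full-length transcripts look short, and switching to one-step doesn't guarantee a cure. Labs get mixed results for unknown reasons, so test whichever version you use. For your span, I'd reverse transcribe about 500 ng of DNase-treated RNA in a tube with SuperScript IV and one gene-specific primer immediately downstream of the last-exon amplicon. That can preserve linkage across nearly 3 kb. Keep your low occupancy, and compare the Poisson-corrected intact fraction of a synthetic full-length RNA with electrophoresis.

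Then knock down the long form by about 80%, targeting sequence that the short one would lack. Counts of an independent short isoform should hold steady, whereas counts arising from unfinished cDNA should fall with their parent.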